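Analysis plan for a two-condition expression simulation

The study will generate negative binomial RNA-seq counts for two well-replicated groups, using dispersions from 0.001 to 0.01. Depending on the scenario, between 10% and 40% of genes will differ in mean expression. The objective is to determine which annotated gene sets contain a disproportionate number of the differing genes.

Sample-permuting GSEA with signal-to-noise scores is unsuitable throughout this dispersion range. However generous the replication, it labels many sets in such simulated data as enriched when they have no surplus of differing genes. We will therefore rank genes by signed differential expression and apply unweighted preranked GSEA, with 1,000 gene permutations, which does not share that failure. Because gene permutation treats set members as independent, sets central to our conclusions will also undergo the correlation-adjusted camera test. Those reaching FDR < 0.05 in both will be reported as the main findings.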